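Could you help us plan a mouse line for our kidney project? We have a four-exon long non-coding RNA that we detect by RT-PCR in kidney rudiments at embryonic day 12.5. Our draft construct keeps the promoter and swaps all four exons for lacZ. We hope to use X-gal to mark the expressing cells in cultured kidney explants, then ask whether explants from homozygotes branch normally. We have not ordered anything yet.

Blue cells appear when the edited locus makes a transcript that is properly processed and translated into beta-galactosidase. A knockout phenotype needs only the loss of something the gene requires. You can therefore get a branching defect from an allele that never stains.

Hotair is the precedent. Its near-complete replacement from exon 1 alters the tail vertebrae but fails to report, whereas an exon 2 replacement gives both the phenotype and the true pattern. Lost regulatory or splicing elements might explain this, although that is untested. Direct evidence stops at that locus, and many exon 1 reporters work. I would proceed as follows.

1. Build two alleles, since you have two goals. For marking cells, preserve exon 1 and the first intron and replace from exon 2 onward. Favor that design also if a neighboring gene may share the promoter. The remaining RNA could still function, so keep your full deletion as the surer null and compare their phenotypes. Give lacZ its own start codon and Kozak consensus in each.

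2. Map the breakpoints of each finished line. If you borrow a line or rely on a published picture, establish exactly which allele it represents. Expect little staining from a design that matches a failed reporter, and regard a new one as unvalidated.

3. Before culturing explants or drafting figures, stain about five heterozygous embryos near day 12.5 for up to 24 hours, exposing the kidneys to the solution. Include wild-type littermates and a proven lacZ line, and allow "no specific staining" as a score.

4. Check the endogenous RNA in wild types of the same stage. If it is present and the positive control stains, blank heterozygotes implicate the allele. Locate the cells by in situ hybridization or a working exon 2 allele, and reserve the full deletion for branching assays. If the RNA is also missing, try other ages or inducing conditions.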